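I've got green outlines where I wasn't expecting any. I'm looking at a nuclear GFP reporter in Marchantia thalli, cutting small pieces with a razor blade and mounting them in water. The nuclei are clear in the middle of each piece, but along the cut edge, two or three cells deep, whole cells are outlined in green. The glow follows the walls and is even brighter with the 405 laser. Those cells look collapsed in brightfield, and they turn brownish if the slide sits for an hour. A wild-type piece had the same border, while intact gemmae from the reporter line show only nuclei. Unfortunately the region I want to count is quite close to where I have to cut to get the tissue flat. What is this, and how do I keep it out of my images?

That's wound autofluorescence, most likely from phenolics oxidising and binding to the walls of cells damaged by the cut. The browning, strong 405 excitation and identical wild-type border all fit.

The best fix is to move the damage away from your region, and I'd try these in order:

- Cut less. Mount a larger piece in a chamber made from a silicone spacer or double-sided tape, and take a z-stack so it needn't be flat. Young gemmalings, about 2 to 5 days old, need no cutting if that stage suits your question.
- Where you must cut, make one stroke under water with a fresh double-edged blade, leaving at least five to ten cells of margin. Rinse, mount in fresh water and image within 10 to 15 minutes.
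- Excite at 488 nm and collect at about 500 to 530 nm. Then take a separate 405 nm image, collecting at 430 to 480 nm, and use it to mask the damaged walls.

If the border still intrudes, use spectral unmixing with a wild-type edge as the reference, or fix the thallus in 4% formaldehyde before cutting and clear it in ClearSee.

When counting, exclude the same width of border in every sample, because dead cells lose their nuclear GFP and would score as false negatives.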